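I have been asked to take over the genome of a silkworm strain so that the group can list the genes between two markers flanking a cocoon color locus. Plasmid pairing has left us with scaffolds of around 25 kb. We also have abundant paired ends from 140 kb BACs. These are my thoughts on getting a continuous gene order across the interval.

Link the scaffolds through another silkworm strain's independent assembly before touching the BAC data. Our inserts span five or six scaffolds, so however abundant, they risk weaving adjacent genes into different chains padded with false gaps.

Even a patchy draft should cross many of our breaks. I will accept a join when unique alignments make two scaffolds neighbors on one draft scaffold and two pieces of evidence agree. The draft supplies arrangement and direction, while every base stays ours. BAC pairs go in afterward. Support for this comes from rice, so I will verify collinearity with silkworm linkage markers.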